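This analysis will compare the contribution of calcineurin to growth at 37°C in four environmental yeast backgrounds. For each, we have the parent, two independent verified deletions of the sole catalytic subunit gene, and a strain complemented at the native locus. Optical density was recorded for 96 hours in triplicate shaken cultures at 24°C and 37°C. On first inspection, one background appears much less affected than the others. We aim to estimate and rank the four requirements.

Each curve arises from cells multiplying in mixed broth with calcineurin either present or absent. The difference between parent and mutant combines any general cost of losing the enzyme with the additional cost at high temperature. The 24°C cultures let us separate these contributions.

A small effect would be ambiguous if it came from FK506 or cyclosporin A, since both can leave the enzyme partly active in a tolerant strain. Mutant growth seen only on agar would also need checking in liquid. Here the gene is absent in every background and the measurements already come from liquid culture. We will therefore make the standard comparison and interpret a smaller defect as a smaller requirement.

1. We will subtract medium blanks and inspect every curve, excluding cultures only for documented contamination or instrument failure.
2. We will estimate growth rate as the slope of log optical density during exponential growth, within the reader's linear range. Cultures that never grow will be assigned a rate of zero.
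3. At each temperature, we will calculate R as the mutant's rate divided by its own parent's rate.
4. We will express temperature-specific dependence as 1 − R(37°C)/R(24°C). Zero means no added requirement at 37°C, and one means no growth there without calcineurin. We will also report both ratios.
5. We will check that independent deletions agree and that complementation restores growth. Any disagreement will be investigated before results are pooled.
6. We will compare backgrounds with confidence intervals, treating cultures as replicates and keeping the two mutants identifiable. Individual time points will not count as replicates.
7. We will repeat the ranking using area under the curve to capture differences in lag or yield.

If the less affected background remains distinct, we will report that it depends less on calcineurin under these culture conditions.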